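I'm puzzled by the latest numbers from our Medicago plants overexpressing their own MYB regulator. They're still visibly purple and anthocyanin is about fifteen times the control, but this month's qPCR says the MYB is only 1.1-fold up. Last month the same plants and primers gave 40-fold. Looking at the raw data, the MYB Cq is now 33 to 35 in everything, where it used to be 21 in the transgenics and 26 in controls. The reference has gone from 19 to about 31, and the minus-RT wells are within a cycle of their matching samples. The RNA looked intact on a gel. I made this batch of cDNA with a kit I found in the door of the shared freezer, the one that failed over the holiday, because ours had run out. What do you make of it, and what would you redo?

Your reverse transcription has almost certainly failed, most likely because the enzyme died when that freezer thawed. Discard the 1.1-fold result. The purple colour and high anthocyanin both suggest that the MYB is still doing its job.

The reference has slipped twelve cycles, which means roughly 4,000-fold less template, and leaving out the RT makes almost no difference. What remains is probably trace genomic DNA, or primer dimer at the latest Cqs, so all the samples look alike. Silencing wouldn't affect the reference or the control plants.

I'd remake the cDNA from the same RNA with a fresh kit, starting with one transgenic and one control. Treat with DNase, inactivate or remove it, and use 0.5 to 1 µg per 20 µl reaction, with the same priming and dilution as last month. Run these alongside their minus-RT controls, a water control and last month's cDNA, if you have any. You want the reference back near 19, the MYB near 21 and 26, single melt peaks, and minus-RT wells blank or at least five cycles later, preferably ten. If you get that, redo the whole set in one batch.

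If the old cDNA works but the new one still fails, suspect inhibitors in the RNA, since purple tissue is rich in phenolics and a gel won't reveal them. Check A260/230 and try the RT with tenfold less RNA. An unchanged or earlier Cq points to inhibition, which a column cleanup or lithium chloride precipitation should fix. Only re-extract if that fails. If the old cDNA also comes up late, replace the qPCR mix and primer dilutions, especially if they were in the same freezer.

Label the suspect kit and warn its owner. For future runs, keep aliquots of a good cDNA to put on every plate, and query any sample whose reference is more than about two cycles from normal before calculating fold changes.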